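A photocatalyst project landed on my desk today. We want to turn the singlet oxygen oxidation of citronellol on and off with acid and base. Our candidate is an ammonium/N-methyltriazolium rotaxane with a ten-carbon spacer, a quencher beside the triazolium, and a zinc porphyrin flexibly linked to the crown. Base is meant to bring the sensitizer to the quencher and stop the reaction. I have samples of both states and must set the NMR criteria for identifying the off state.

Each NMR shift arises as an average over the rapidly interconverting shapes a molecule adopts, and protons that spend time over a porphyrin face are shielded. An extended drawing misses this, so I cannot simply copy the upfield methyl shift of plain shuttles.

First, I will ask what the porphyrin can reach in each state. The dication is probably the more tightly folded, with the porphyrin near the vacant triazolium. Shuttling should disrupt that contact, removing more shielding than the crown supplies. I therefore expect the N–CH₃ to move about 0.6 ppm downfield with base. This matters most, because the same fold could hold the porphyrin near the quencher. Base might turn our catalyst on, so we must measure singlet oxygen in both states. A much shorter spacer could leave both quenched.

Second, I will locate the ring without the methyl. Deprotonation should give about +1.5 ppm for the triazolium C–H, +0.7 ppm for the neighboring CH₂, and −1.2 ppm for the CH₂ groups beside the ammonium.

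Third, I will switch an analogue lacking the porphyrin, which should restore the upfield methyl shift. In our candidate, changes of 0.1–0.4 ppm far from either station would also suggest folding.

Fourth, since quenching depends on geometry, I will run repeated conformer searches on both states with CREST and GFN-xTB. I will keep closed, half-open and open structures, classified by solvent-accessible surface area and contacts at zinc.

Fifth, I will rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can reorder flexible conformers. Normalized exp(−ΔG/RT) weights will give populations, and the populated structures should explain any unusual shifts.

Support for folding comes mostly from implicit-solvent calculations, so I will treat it as provisional and label neither state "off" from NMR alone.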